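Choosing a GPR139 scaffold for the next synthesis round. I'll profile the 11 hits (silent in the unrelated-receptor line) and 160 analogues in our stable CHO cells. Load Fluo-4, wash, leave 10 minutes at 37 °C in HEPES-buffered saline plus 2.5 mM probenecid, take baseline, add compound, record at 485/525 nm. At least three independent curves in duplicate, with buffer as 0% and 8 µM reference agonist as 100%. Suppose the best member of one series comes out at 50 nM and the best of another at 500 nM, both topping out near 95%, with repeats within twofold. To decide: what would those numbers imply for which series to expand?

Fluo-4 brightens when it binds calcium, which GPR139 releases from intracellular stores through Gq and phospholipase C. Probenecid keeps the dye inside the cells. Because the response is amplified, an EC50 depends on receptor expression as well as the compound, but both series are measured in the same cells against the same reference, so their potencies can be compared directly.

Could the readout itself create the activity or the ranking? The compounds would have to fluoresce, let calcium leak in or activate a native CHO receptor. Those effects should also appear in the unrelated-receptor line, where the parent hits were silent. An analogue would have to acquire such a property at nanomolar concentrations and also happen to plateau at the reference agonist's maximum, which is unlikely. Amplification and dye saturation can make maxima look alike, so 95% means a full response in this assay, but that gives me no reason to reverse the potency order.

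The gap is tenfold, or one log unit, while repeats agree within about 0.3 log units. With at least three independent curves each, that is comfortably beyond the scatter. Both series therefore contain an agonist giving essentially the full response, and the first has the clearly more potent lead. I would expand the 50 nM series, use its existing analogues to choose which positions to vary, and keep the 500 nM series as the backup.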